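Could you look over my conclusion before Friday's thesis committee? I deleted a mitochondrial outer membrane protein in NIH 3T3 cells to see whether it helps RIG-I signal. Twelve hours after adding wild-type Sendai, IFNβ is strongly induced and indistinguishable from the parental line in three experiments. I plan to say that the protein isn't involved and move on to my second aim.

Saying “not involved” could write off a partial contributor, because wild-type Sendai can drive normal interferon without one. The evidence comes from only one adaptor in mouse fibroblasts, so tell the committee the question is open and propose a direct check.

First, repeat your infection alongside established strains lacking the C or V antagonist, keeping dose and timing equal. Add Newcastle disease virus and transfected in vitro-transcribed dsRNA. For each, measure interferon, IRF3 dimers, NF-κB outputs (IL-6 and IκBα transcripts) and IRF7 output (early non-α4 IFNα transcripts). Confirm any defect by restoring your protein.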